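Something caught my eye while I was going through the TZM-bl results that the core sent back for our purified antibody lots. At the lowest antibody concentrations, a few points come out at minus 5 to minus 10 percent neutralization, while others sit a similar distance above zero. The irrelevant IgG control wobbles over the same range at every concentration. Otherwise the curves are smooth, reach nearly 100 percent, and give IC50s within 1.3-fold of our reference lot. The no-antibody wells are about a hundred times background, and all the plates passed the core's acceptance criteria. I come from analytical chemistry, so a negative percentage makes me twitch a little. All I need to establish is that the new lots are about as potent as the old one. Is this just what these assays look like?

Yes, this is what TZM-bl data normally look like, and your results support the new lots being about as potent as the reference.

Percent neutralization is calculated from each well's luminescence relative to the average of the no-antibody wells, after subtracting background. When there is too little antibody to do anything, a well is just another replicate of that control, so it will read above the average about half the time. A well that is 8 percent brighter comes out at minus 8 percent. It is the same thing as blank-subtracted readings scattering around zero, with wider scatter because you are infecting living cells. Your irrelevant IgG shows that noise directly, and 10 percent either way is ordinary.

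The IC50 comes from the steep middle of the curve, well clear of that wobble. Repeat runs of the same antibody commonly differ by up to two- or threefold, so 1.3-fold is close agreement.

Leave the negative values as they are, since clipping them to zero biases the baseline. Record each lot's IC50 and its ratio to the reference, note that potency is comparable within assay variability, and go ahead and use the lots.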